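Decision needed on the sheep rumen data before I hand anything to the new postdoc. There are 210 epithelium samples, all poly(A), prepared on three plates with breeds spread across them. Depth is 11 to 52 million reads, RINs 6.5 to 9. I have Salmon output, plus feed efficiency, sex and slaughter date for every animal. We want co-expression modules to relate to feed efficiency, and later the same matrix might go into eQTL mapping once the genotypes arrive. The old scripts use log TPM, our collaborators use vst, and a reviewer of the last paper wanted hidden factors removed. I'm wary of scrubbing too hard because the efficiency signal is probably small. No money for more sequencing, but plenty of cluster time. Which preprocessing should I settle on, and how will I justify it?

I'd use vst with known technical covariates removed, and keep a separate matrix for eQTLs. Import Salmon with tximport, keep genes with at least 10 counts in about half the animals, run DESeq2's vst, and check for outliers. Unlike log TPM, this handles library composition and tames low-count noise across your fivefold depth range.

First check whether efficiency tracks slaughter date, plate, library size or breed. Then remove plate, RIN and slaughter date with limma's removeBatchEffect, preserving breed and sex in the design. Even with a clean PCA, genes whose counts aren't proportional to depth can still track it, creating or hiding co-expression. So calculate each gene's Spearman correlation with log library size. If well over 5% fall outside ±0.14 (2/√n), add log library size to the technical covariates, bearing in mind that any biology confounded with it goes too.

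Build a signed WGCNA network with bicor, and test eigengenes against efficiency with breed, sex and the technical covariates in the model. If breed dominates the modules, regress it out too. Leave efficiency out of the correction, since protecting it can inflate the later association.

Don't remove hidden factors from the main network, because they often capture the very co-expression you want. For the reviewer, repeat the analysis removing a few residual PCs, say two and five, and report module preservation and efficiency effect sizes. Fix the primary analysis in writing beforehand, and use the cluster to bootstrap module stability.

For cis-eQTLs, heavier correction helps. Start again from the counts, inverse normal transform the normalised expression, and include genotype PCs plus roughly 15 to 30 PEER factors or expression PCs, tuned on eGene discovery.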